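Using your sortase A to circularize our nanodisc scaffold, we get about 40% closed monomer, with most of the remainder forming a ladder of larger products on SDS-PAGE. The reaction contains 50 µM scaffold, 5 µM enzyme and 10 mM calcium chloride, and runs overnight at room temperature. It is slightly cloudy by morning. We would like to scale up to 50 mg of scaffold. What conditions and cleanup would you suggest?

We suggest lowering the scaffold concentration to 5 to 10 µM and shortening the reaction. The ladder most likely comes from scaffolds joining to each other, which competes strongly with ring closure at 50 µM. Overnight incubation can add to it, because sortase can reopen the product.

Before scaling up, compare 5, 10 and 15 µM scaffold with 5 µM enzyme in 50 mM Tris pH 7.5, 150 mM NaCl and 10 mM calcium chloride. Quench samples with excess EDTA at 0.5, 1, 2 and 4 hours and overnight, and choose the earliest point at which the faster-running closed monomer plateaus. If your enzyme is an evolved, high-activity variant, start nearer 1 µM.

The cloudiness is probably aggregated protein, although any phosphate carried over will precipitate with calcium. Spin some down and run the pellet on a gel to check. If it is protein, include about 1 mM dodecyl maltoside, which often improves monomer yield too, or try a longer reaction at 4 °C.

For a scaffold of about 22 kDa, 50 mg at 10 µM needs roughly 230 mL. If that takes too much enzyme, or the ladder persists, drip concentrated scaffold into 50 to 100 mL of gently stirred enzyme over several hours, which keeps the unreacted concentration low. Try either format with 5 mg first.

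For cleanup, assuming the enzyme is His-tagged and the scaffold loses its tag on closure, pass the reaction promptly over nickel resin and collect the flow-through. Add EDTA only afterwards, since it strips standard resin. Larger rings also lack the tag, so follow with anion exchange on a shallow salt gradient, which concentrates the dilute pool as well, and polish by gel filtration if needed. Remove any detergent before storage, or account for it during assembly.

Finally, confirm closure by intact mass. Hydrolysed linear scaffold also passes through nickel, and is 18 Da heavier than the ring.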